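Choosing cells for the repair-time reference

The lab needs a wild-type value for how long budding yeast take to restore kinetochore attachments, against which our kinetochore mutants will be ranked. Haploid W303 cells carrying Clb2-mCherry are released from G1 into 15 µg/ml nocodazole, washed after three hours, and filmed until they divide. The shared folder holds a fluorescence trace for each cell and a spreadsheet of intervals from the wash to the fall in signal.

Those intervals measure time to APC/C activation. Over half of the cells that fully degrade Clb2 may be slipping past an active checkpoint, so a mutant that slips readily could rank as a fast repairer.

1. Refilm from G1 with Mad2-GFP added, because Clb2 cannot report attachment. Take eleven planes, 0.3 µm apart.
2. Find the onset of sustained decline in smoothed, background-subtracted Clb2, averaged over mother and bud. This dates APC/C activation.
3. List separately arrested cells and those losing under half their signal in 90 minutes, since neither has completed degradation.
4. Deconvolve, maximum-project and Laplacian-of-Gaussian filter the Mad2 stacks to emphasize foci. Use each cell's maximum as its index.
5. Set the threshold at 1.1 times the highest G1 index, since G1 represents unlocalized Mad2. Try nearby values too.
6. Classify each cell at Clb2 onset. This step matters most, because cells still above threshold have slipped and supply no repair time.
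7. Build the reference from cells below threshold. Report every strain's slippage fraction alongside it, because slow repairers may slip before finishing and drop out of the average.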